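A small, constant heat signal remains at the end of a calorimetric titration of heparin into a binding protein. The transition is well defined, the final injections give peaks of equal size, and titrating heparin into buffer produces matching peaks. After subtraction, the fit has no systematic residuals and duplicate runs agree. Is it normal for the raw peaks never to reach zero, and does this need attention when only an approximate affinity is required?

Yes, that is normal, and it needs no further attention. Once the protein is saturated, each injection still produces heat from diluting the heparin and from mixing. Your matching buffer titration confirms that this is the background, and the clean residuals and agreeing duplicates show that subtracting it has worked.

Use the fit you have and report the Kd to one or two significant figures, with the buffer, salt concentration and temperature, since heparin binding is usually sensitive to ionic strength. Mention the blank subtraction and say whether heparin concentration is expressed per chain or per disaccharide, including any average molecular weight you assumed, because that choice affects both the Kd and the stoichiometry.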